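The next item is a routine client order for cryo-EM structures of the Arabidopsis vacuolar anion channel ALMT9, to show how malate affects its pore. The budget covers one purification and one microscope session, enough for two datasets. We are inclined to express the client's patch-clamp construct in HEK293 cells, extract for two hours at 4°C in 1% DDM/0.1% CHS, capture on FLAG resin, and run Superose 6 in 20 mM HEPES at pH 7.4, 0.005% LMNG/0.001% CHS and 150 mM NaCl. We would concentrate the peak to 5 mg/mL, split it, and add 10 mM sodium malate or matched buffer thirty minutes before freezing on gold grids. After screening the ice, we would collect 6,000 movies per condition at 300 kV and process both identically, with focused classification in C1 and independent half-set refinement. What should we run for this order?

We have one purification, so the greatest danger is something that compromises both datasets equally. The construct is a small worry because it already serves for patch clamp, and HEK293 cells are a reasonable host. Thirty minutes with 10 mM malate should allow binding, although chloride may compete. Splitting one peak controls for preparation differences, and classification in C1 protects asymmetric features. We will have no membrane voltage, so we cannot promise an open state, but that limits the interpretation without defeating the comparison.

The CHS is harder to dismiss. It is a sterol carrying a succinate half-ester, whose free carboxylate resembles one end of malate. We would supply about 2 mM during extraction, and keep it present afterward, to a channel with a positively charged pore that attracts carboxylates. If the pore is accessible from the membrane side, CHS could lodge there or displace lipids involved in gating. Its low concentration in the final buffer is little comfort because it partitions into the micelle around the protein.

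We cannot be sure that happens, but if it did, we could get two sharp, similarly obstructed maps and wrongly conclude that malate does nothing. Half-set refinement would faithfully reproduce the artifact, and we might be unable to distinguish the additive from a copurified lipid. Omitting CHS risks some stability, though LMNG is gentle and retained cellular lipids should help. Instability would also show on Superose 6 before we spent the microscope session, whereas an occupied pore would appear only afterward.

We will leave CHS out from extraction onward, using 1% DDM and then 0.005% LMNG in the stated buffer. Everything else proceeds as proposed, with the peak split between malate and matched buffer, 6,000 movies collected for each, and identical processing to compare pore shape, bound density and class populations.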